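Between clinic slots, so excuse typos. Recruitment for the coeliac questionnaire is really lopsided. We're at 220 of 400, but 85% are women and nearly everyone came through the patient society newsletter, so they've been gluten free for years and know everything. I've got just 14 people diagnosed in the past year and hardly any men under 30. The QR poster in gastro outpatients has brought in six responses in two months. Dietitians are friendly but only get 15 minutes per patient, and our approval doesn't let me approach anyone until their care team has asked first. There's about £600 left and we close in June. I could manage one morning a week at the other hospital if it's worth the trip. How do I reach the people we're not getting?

Ask the care team to text or post invitations to everyone diagnosed in the past year and all men under 30 on their coeliac list. Check today whether this needs an amendment, and bundle all changes together.

- Use the consultant's name, a direct link and one reminder after two weeks.
- Give dietitians one sentence: "May our researcher contact you about a questionnaire?" You do the rest.
- Spend roughly £200 on mailing and £400 on forty £10 vouchers, subject to approval.
- Travel only if the other hospital has a clinic with several new patients and staff will introduce you. Otherwise, request a mailout.

Pause newsletter promotion to protect your remaining 180 places. If uptake is poor after a month, try invitations through GP practices, especially university ones.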